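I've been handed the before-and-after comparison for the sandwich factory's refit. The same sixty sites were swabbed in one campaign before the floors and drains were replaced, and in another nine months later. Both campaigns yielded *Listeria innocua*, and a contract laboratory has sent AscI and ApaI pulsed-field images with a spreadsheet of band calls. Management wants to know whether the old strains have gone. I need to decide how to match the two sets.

My first instinct is to match isolates with two complete profiles. But ApaI can fail for a whole *L. innocua* clone that types well with AscI. Such a clone would vanish from both campaigns, and I could report no survivors while the main occupant was still there. Keeping those isolates matters more than any clustering setting.

1. I'll reconcile the spreadsheet with the freezer inventory, in case the contractor omitted incomplete results. Every confirmed isolate with an acceptable AscI lane goes in.
2. I'll pool both campaigns and group indistinguishable AscI patterns, using Dice, UPGMA and 1.5% position tolerance.
3. For ApaI failures, I'll request one repeat from a fresh plug, next to a strain known to cut. The XbaI marker tells me nothing about ApaI activity. If the control fails, the run needs correcting. If neither enzyme cuts, I'll suspect the plug.
4. A second failure, with the control and that plug's AscI digest both sound, gets recorded as "ApaI non-typeable". I'll stop repeating there.
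5. Each pulsotype will combine the AscI pattern with the ApaI pattern or that status. "Not tested" stays separate. Typeable and non-typeable isolates sharing an AscI pattern get flagged as possibly related, and I'll count isolates before and after any software merge.
6. Two failed lanes don't prove a match, so I'll have representatives from both dates sequenced. I prefer genomes, since MLST may resolve less than AscI.
7. I'm defining a candidate survivor now as a type found in both campaigns. I'll mark single-enzyme matches and explain that reintroduction could look the same.

I have little basis for guessing how many isolates will be affected. I'll sort failures by AscI type and by run to distinguish strain behaviour from laboratory trouble. Then I'll redo the matching on AscI alone and explain every shared type absent from my final table.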